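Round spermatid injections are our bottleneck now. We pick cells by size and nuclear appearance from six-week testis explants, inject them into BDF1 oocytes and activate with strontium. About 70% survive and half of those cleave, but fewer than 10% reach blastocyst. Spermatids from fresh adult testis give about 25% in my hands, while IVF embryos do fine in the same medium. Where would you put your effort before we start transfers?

I'd put it into cell selection first. Your fresh spermatid result implicates the explant cells, and spermatogonia or small somatic cells are easily mistaken for spermatids there.

1. Sort the haploid fraction with Hoechst 33342 and a viability dye, or use an acrosomal reporter if available. First stain 50 of your usual picks with PNA and DAPI to see how many really are spermatids. Sort fresh cells too, to control for dye damage.
2. If your picks are right, suspect spermatid quality. Compare five-week with six-week explants, take healthy peripheral tubules, and keep digestion brief.
3. Tighten activation, since 50% cleavage is low. Try 10 mM strontium in calcium-free medium for 20 minutes, then inject about 40 to 80 minutes after starting activation. Leave out cytochalasin, which retains the second polar body.

Run explant, fresh and sham injections on one oocyte batch and score pronuclei at six hours. You want two pronuclei and a second polar body, as haploid parthenotes also cleave and then mostly arrest. Poor activation throughout implicates strontium or timing, while normal zygotes arresting only in the explant group implicate the cells.

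I wouldn't wait for perfect blastocyst rates. Transfer two-cell embryos from verified zygotes into day 0.5 oviducts, about 15 to 20 per recipient, with fresh spermatid controls, and plan for caesareans because litters will be small.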